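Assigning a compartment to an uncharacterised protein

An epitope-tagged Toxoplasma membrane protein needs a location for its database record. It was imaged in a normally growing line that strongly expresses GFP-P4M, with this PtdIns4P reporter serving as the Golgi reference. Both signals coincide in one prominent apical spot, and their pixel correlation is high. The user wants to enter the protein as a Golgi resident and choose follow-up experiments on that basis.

Likely problem: The reference spot may be something the reporter built. High P4M levels often collect dense granule cargo into a group of abnormally small vesicles near the Golgi, with no obvious growth defect. A protein caught there would be wrongly annotated.

Main check: Image the tagged protein in parasites without P4M, co-staining GRA3 for granules and TgSORTLR for the trans-Golgi. Compare GRA3 alone across these cells, the reporter line and a non-binding K568A control. Count vacuoles with dispersed, clustered or absent granules, examining at least 50 per line in each of three replicates.

Interpretation: A GRA3 cluster largely confined to the reporter line is induced. Presence in it establishes neither Golgi residence nor passage through a normal granule intermediate.

Remedy: Base the annotation on marker overlap in probe-free cells. If association with PtdIns4P also matters, use GOLPH3 or dim P4M at a brightness that leaves GRA3 distribution unchanged. Analyse dividing parasites separately, because P4M then moves onto the Golgi although the cluster persists.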